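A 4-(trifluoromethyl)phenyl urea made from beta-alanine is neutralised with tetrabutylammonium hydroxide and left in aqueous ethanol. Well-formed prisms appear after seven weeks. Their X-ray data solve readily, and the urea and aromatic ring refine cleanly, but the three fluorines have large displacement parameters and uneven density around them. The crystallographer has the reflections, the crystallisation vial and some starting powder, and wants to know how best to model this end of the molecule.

Identify the substituent by an omit map and mass spectrometry before splitting any atoms. The reasoning starts in the vial.

Crystals incorporate whatever the solution contains when they grow. Over weeks, water can convert this kind of aryl CF₃ into COOH, although evidence is slight and the rate unknown.

X-rays then scatter from electrons. CF₃ has 6 + 27 = 33, while COOH has 6 + 16 + 1 = 23. Refinement can smear the extra ten across split sites while restraints impose the expected shape, so an improved fit proves little.

Omitting the terminal atoms removes that imposed shape. Tetrahedral CF₃ returns three peaks about 106° apart, or a ring. Trigonal carboxyl returns two about 123° apart, coplanar with the aryl–carbon bond. That bond measures about 1.49 Å either way and cannot decide.

Mass supplies an independent test: 68.9952 − 44.9977 gives a loss of about 23.998 Da. Compare liquor, washed prisms and powder by high-resolution negative electrospray.

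A planar group with the lighter mass calls for two unrestrained oxygens and a revised, charge-balanced formula. Only evidence of fluorine justifies CF₃ disorder.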